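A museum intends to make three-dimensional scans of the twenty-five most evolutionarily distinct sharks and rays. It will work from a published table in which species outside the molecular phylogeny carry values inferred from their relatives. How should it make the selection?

First separate imputed scores from tree-derived ones. A branch of length L with n descendant species gives each L/n, so distinctiveness is Σ(L/n) from root to tip. An absent species has no such path, so its score depends on a filling-in rule. In tetrapods, those rules can overshoot or undershoot, and labs' results differ, making this a risk to check in sharks and rays. Supply the missing paths with taxonomically complete dated trees, compare old and new scores for both groups, and scan the twenty-five with the highest medians across trees.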